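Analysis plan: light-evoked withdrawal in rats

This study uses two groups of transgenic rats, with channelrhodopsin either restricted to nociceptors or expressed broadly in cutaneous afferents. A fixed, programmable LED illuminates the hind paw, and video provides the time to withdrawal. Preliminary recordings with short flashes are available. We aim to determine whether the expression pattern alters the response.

Waveform will be an experimental factor, because flashes synchronize afferents and may make distinct groups look alike. Each rat will receive pulses and at least seven identical 15 s linear ramps, counterbalanced and stopped at withdrawal. Peak intensity will be piloted to give the faster group latencies near 1–2 s.

We will compare per-rat ramp medians and coefficients of variation (SD/mean), since intermittent delays can escape a median. Nonresponses will be reported and censored at cutoff. Because the rationale rests on limited mouse evidence, we will check whether ramps improve separation by plotting cumulative latencies under both waveforms.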